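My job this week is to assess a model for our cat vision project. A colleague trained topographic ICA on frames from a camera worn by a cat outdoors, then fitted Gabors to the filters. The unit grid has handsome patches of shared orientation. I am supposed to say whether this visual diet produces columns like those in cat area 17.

Area 17 maps the visual field smoothly, whereas this model keeps retinotopy only locally. I therefore can't read its grid as cortex, because separate patches may overlap in the image and mix their orientations completely.

I'll redraw the units at their fitted receptive-field centers, colored by orientation, with no smoothing. Then I'll test whether each orientation class bunches more than equally many random points, and more than it does with orientation labels shuffled. If the test can detect planted domains but finds only salt-and-pepper here, I won't call those patches cat-like columns.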